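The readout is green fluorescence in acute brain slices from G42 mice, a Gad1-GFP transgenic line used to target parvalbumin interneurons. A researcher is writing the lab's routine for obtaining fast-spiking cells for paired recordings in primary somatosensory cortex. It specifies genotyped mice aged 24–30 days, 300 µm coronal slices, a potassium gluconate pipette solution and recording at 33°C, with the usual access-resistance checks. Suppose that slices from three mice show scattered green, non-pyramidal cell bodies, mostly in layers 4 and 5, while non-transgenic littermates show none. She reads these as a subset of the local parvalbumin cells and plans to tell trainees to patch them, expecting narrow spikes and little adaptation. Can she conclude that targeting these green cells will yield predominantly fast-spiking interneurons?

Green fluorescence reports expression of the Gad1-GFP transgene, so its value for predicting firing depends on which cells express it. Gad1 itself is active across GABAergic classes, and a general Gad1 reporter would include many adapting somatostatin and VIP cells. In G42 neocortex, however, expression is largely restricted to a subset of parvalbumin interneurons. Scattered, non-pyramidal somata concentrated in layers 4 and 5 fit that pattern.

Autofluorescence from damaged cells or pigment could also look green. It would appear in non-transgenic littermates too, and they show none. An unusual expression pattern in one animal is likewise unlikely when three genotyped mice agree.

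Conversely, many parvalbumin cells will be unlabelled. That would matter for counting the population or treating dark cells as parvalbumin-negative, but the routine does neither. It requires only that the green cells chosen are mostly fast-spiking, and incomplete labelling does not reduce that proportion.

The remaining question is whether a correctly identified cell could fail to show the expected firing. Immature parvalbumin cells have broader spikes and lower maximum rates, but in somatosensory cortex the fast-spiking phenotype emerges over the second and third postnatal weeks and is well established by days 24–30. Cooling broadens spikes, but 33°C is warm enough to preserve the distinction from other cell types. Potassium gluconate supports the Kv3 currents responsible for rapid repolarization, and the access-resistance checks address distortion by a poor recording. Cutting 300 µm slices severs some axons, which can lower the yield of connected pairs, but fast spiking depends on channels in and near the soma.

The label is therefore selective for the right cells, and the age and recording conditions allow them to fire characteristically. Their firing remains an expectation until they are patched, and occasional exceptions are compatible with the claim. She can conclude that targeting these green cells should yield predominantly fast-spiking interneurons, and the routine can go ahead as written.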